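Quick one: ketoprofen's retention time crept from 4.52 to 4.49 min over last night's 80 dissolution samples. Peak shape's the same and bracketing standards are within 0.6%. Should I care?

No. A shift of 0.03 min is about 0.7%, which is ordinary drift for an overnight run. With unchanged peak shape and bracketing standards within 0.6%, you can report the results, assuming your usual system suitability criteria passed. There's no need to reinject anything or change the column.

It would only deserve attention if it kept moving the same way over successive runs with fresh mobile phase, approached the edge of your identification window, or came with tailing, lost resolution or rising pressure. If that ever happens, I'd check these in order:

1. Column temperature is the likeliest cause. Reversed-phase retention typically falls by 1 to 2% per degree, so less than a degree of warming would explain last night's shift. Retention that follows the room's daily cycle gives it away, and a column oven, set as your method allows, fixes it.

2. The mobile phase may have changed slightly. Ketoprofen has a pKa of roughly 4 to 4.5, so it is sensitive to small pH changes in that region. If a fresh batch restores the retention time, replace it more often and keep the bottles capped.

3. The column may still be settling or picking up something from the samples, particularly if your dissolution medium contains surfactant. Early drift that levels off calls for longer equilibration and a few conditioning injections. Drift that tracks the number of samples calls for a wash after each sequence, first with about 10% organic in water to clear the salts, then with high organic.

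For now, note the retention time and back pressure in the column log and run the next set as usual. If your software identifies the peak using a fixed window, check that it's centred near 4.50 min, so that normal drift doesn't leave you with unlabelled peaks to reprocess.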